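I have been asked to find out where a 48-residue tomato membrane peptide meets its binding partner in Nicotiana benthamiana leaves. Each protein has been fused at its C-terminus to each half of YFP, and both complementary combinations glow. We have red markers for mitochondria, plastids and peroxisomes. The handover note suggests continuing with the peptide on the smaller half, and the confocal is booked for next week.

Two glowing combinations could still occupy different organelles. Even the smaller fragment, about 9 kDa, outweighs this peptide and could cover a targeting signal, so size cannot choose for me. I will image both against all three markers, making six mixes plus controls. I will also tag the peptide's N-terminus and titrate the inoculum around a total OD600 of 0.3, since tag position and expression can each shift localization. If the patterns disagree, I will report them all and seek confirmation with untagged peptide. One configuration cannot rule an organelle out.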